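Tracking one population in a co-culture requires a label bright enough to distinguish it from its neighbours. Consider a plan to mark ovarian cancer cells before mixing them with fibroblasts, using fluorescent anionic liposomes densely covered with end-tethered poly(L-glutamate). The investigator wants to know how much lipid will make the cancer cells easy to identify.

Cell-associated fluorescence depends on how a polymer is attached. Densely tethered poly(L-glutamate) gives about one tenth of the bare-liposome signal in at least one ovarian cancer line, yet adsorbed over poly(L-arginine) it gives about ten times that signal. Other tethers differ: hyaluronan increases uptake in CD44-rich liver cancer cells.

Before fixing a dose, expose your cells to bare and coated liposomes at 1 µg/mL lipid for 4 hours. Wash, subtract cell-only and particle-only backgrounds, and adjust for particle brightness. For this co-culture, choose the layered label unless that comparison favours another.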